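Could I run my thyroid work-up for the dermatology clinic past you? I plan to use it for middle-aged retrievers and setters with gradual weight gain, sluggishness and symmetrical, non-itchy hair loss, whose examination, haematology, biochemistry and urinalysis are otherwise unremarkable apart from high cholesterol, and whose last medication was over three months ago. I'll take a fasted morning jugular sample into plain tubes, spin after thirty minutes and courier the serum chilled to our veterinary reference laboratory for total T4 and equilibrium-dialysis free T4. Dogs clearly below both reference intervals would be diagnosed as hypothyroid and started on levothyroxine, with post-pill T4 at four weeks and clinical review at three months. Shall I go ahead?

My main question is whether anything besides thyroid failure could push both results clearly down in these dogs. Non-thyroidal illness often lowers total T4, but dialysis free T4 is more resistant and usually falls with substantial disease, which your examination and laboratory screen make unlikely. Studies do differ widely on how often free T4 stays normal in sick dogs with low total T4. Hyperadrenocorticism deserves a thought because it causes symmetrical hair loss and high cholesterol and can lower both measurements. However, I would expect raised alkaline phosphatase, dilute urine, a stress leucogram or suggestive physical findings.

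Glucocorticoids, phenobarbital and sulphonamides can also mislead, but three months without medication should be ample in ordinary circumstances. Naturally low concentrations are chiefly a problem in sighthounds. Some healthy setters have lowish total T4, but you also require clearly low free T4 and a typical clinical picture.

Autoantibodies to T4 are relevant in these breeds. They can falsely raise total T4 in some immunoassays, while dialysis removes their interference with free T4. An occasional affected dog would therefore have discordant results, but that would not create a false diagnosis under your rule, and you are not proposing that every other dog is normal. I considered adding TSH, but it remains normal in roughly a quarter of hypothyroid dogs, so a normal value would not deter me from treating one that met your criteria.

The handling also looks suitable. Fasting reduces lipaemia, and prompt separation with chilled transport limits the warming that can artificially raise free T4. Four weeks is long enough to assess the dose, while three months allows energy, weight and coat to respond, giving you a chance to reconsider any dog that has not improved.

I would go ahead as planned. I am confident that the risk of wrongly diagnosing hypothyroidism is low in dogs selected this way with both results clearly below their reference intervals.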